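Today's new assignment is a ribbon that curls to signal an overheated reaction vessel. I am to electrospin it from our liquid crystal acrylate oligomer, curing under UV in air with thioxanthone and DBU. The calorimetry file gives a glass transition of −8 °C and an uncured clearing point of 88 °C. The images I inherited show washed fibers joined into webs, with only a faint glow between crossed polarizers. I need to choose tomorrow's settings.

My instinct is to chill the drum, but these fibers only set by crosslinking, and cold would prolong the wait. Webbing and faint birefringence should make me suspect slow cure first. I will bring the surface to about 50 °C with an infrared lamp, still below clearing, since quicker gelation seems able to outrun the added flow and relaxation. That idea has only qualitative backing, so I will also spin an unheated ribbon. After washing both in dichloromethane, I will compare their fiber outlines by electron microscopy and their alignment under polarized light.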